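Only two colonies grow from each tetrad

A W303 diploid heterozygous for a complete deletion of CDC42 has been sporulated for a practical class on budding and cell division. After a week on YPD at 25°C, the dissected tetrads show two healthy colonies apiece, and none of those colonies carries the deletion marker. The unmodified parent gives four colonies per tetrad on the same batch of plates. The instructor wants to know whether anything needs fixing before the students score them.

A quick verdict that the plates are at fault would mistake the correct result for a failure. Rich medium can kill an otherwise recoverable mutant: W303 hof1Δ spores die on YPD at 25°C, yet mostly survive on synthetic glucose medium. This deletion, however, removes CDC42, an established essential gene without which cells cannot bud on either medium. Two unmarked survivors are exactly what should appear. Keep using YPD, have the students score two viable and two inviable spores per tetrad, and maintain the deletion in the heterozygous diploid.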